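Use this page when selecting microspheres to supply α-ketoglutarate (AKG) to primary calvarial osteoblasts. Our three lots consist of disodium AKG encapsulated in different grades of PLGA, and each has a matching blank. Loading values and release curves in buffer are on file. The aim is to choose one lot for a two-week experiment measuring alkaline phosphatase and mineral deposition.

The customary choice is the lot whose release spans the experiment, a rule that fails when slow release comes from a poorly tolerated building block. This happens in polyesters made from AKG and 1,10-decanediol, whose engulfed particles release diol and can suppress differentiation. Our lots hold an AKG salt in PLGA, which breaks down to lactic and glycolic acids. No such diol accompanies the AKG, so select by release as usual.

1. Pick the lot with the steadiest two-week release, because an early burst is lost at the first feeding.
2. Confirm its curve in culture medium at 37 °C, since release can differ from that in buffer.
3. Divide the AKG mass wanted per feeding interval by the loading fraction and by the fraction released in that interval. This gives the microsphere mass to add.
4. Test doses around that value alongside untreated, blank and soluble AKG wells, to separate cargo from carrier effects.
5. Read viability, alkaline phosphatase and mineral, so that cell loss is not mistaken for weak differentiation.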